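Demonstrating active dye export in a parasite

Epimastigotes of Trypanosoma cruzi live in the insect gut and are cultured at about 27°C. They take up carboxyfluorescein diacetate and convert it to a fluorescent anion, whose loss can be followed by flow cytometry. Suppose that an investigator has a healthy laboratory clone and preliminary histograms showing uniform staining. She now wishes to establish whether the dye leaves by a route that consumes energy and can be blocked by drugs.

It is natural to perform the experiment under culture conditions, but doing so invites a false negative. Inhibition is visible only when untreated cells become dimmer than treated ones. At 27°C, probenecid, indomethacin or azide may distinguish only a small minority of cells, whereas at 37°C one can hope for roughly a third to a half. Faster export from warm controls is the likely reason, although loading may also change. The assay should therefore be run at 37°C for detection, with a parallel series at 27°C to represent the insect.

Concentration matters next. Titrate around 7.5 mM probenecid and 600 µM indomethacin, since half these doses may show nothing. Include 200 µM MK-571, the most effective and ABCC-selective inhibitor. These treatments and their controls use RPMI. Energy depletion requires an hour's pretreatment with 40 mM azide or 1 mM iodoacetic acid, with both treated and control cells kept in glucose-free PBS throughout.

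At each temperature, expose one million cells to 5 µM carboxyfluorescein diacetate for 30 minutes with inhibitor or vehicle, and set a sample aside on ice. Collect the remainder at 1,000 × g for 10 minutes. Resuspend them in prewarmed, dye-free medium with the same inhibitor, incubate for 30 minutes, then pellet and transfer to ice-cold PBS for acquisition.

Each matched control supplies a gate at its 95th percentile, and its positive percentage is subtracted from the treated value. The inhibition index is the treated median divided by the control median. The efflux index is the median after loading divided by that after efflux, and should rise when glucose is supplied. The reserved samples expose loading differences, while viability checks on every 37°C treatment exclude damage.

Warming is not universally beneficial, so pilot both temperatures with any new strain, dye or treatment. Positive findings support ABCC-like activity but leave the transporter unidentified.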